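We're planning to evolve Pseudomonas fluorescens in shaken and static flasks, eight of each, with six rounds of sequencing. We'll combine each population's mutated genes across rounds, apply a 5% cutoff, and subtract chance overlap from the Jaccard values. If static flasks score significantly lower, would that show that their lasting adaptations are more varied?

Best answer: Your index responds to everything that ever gets listed, and when something incidental affects a score, groups can differ on that alone. Gene-silencing assays have this trouble: an RNA aimed far along a long reporter can look feeble, possibly just because of where it cuts.

Your incidental quantity is the number of mutations appearing in only one round. Private ones expand the union and dilute similarity. If static flasks have more, they'll look more varied even with equally repeatable lasting changes.

So no, and your two corrections don't cover this. Count detections per mutation before merging into genes. Compare treatments with and without single detections, permuting population labels, and report both. Claim more varied lasting change only if the gap remains among persistent mutations.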